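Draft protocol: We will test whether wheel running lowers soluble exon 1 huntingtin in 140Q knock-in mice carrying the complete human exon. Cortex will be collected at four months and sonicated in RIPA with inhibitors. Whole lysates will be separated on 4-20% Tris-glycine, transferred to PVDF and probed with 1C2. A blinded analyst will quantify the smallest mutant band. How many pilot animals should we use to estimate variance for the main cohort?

Comments: The endpoint is defined as the smallest thing visible, which presumes that the method displays every form of the protein. When detection favours some forms, a convincing pattern can lack the very one you want, and replication only measures the wrong one more precisely.

In these mice, 1C2 can show a ladder of fragments, yet it can miss exon 1-sized protein with the same glutamine tract. PVDF can likewise keep longer species while losing this one. You could base the cohort size on a larger fragment and overlook a real effect of exercise. Findings are inconsistent between laboratories, so establish the band locally before choosing any numbers.

1. Divide test lysates between nitrocellulose and PVDF, including the stacking region, and probe each with 1C2 or mEM48. Titrate mEM48 from 1:50.
2. Locate the fragment with an exon 1 transgenic lysate of similar repeat length. Expect about 50 kDa here, although Tris-acetate can put it near 100 kDa.
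3. Require its absence from wild type, to exclude IgG heavy chain.
4. Unless the comparison argues otherwise, adopt mEM48 on nitrocellulose, recording soluble and aggregated signals separately.
5. Size the pilot and estimate variance using that assay.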